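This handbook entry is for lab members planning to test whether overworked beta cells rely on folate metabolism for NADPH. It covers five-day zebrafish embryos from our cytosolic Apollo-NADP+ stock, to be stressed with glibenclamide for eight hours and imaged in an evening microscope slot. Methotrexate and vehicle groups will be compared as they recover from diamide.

In these traces, late methotrexate lowers the level at which recovery ends without detectably changing its half-time.

1. Start 20 µM glibenclamide eight hours before each fish's slot, so that all receive the full stress.
2. Add 50 µM methotrexate or vehicle one hour before imaging. Adding it with the glibenclamide removes the drop.
3. Record five minutes of baseline, five of 10 mM diamide and ten of washout to capture both levels.
4. Report anisotropy at 20 minutes minus that at 5 minutes, alongside half-time. Judge the folate contribution by this shift, because half-time misses it.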